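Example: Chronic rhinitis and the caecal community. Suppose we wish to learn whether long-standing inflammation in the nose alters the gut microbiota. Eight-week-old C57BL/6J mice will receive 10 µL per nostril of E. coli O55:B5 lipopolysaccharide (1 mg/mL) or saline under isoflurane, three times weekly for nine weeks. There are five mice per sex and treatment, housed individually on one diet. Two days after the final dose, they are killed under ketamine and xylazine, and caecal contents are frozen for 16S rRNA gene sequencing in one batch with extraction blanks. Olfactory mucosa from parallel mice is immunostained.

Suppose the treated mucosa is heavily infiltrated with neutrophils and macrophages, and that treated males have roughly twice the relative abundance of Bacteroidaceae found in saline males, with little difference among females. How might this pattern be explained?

The obvious reading is that chronic nasal inflammation has shifted the caecal community, mainly in males. The staining shows that the treatment produced rhinitis. Both groups shared the anaesthesia, handling and diet, individual housing makes each mouse an independent observation, and sequencing in one batch avoids differences between runs.

We might wonder whether lipopolysaccharide instead escaped the nose and kept the whole body inflamed. For that to explain the result, enough would have to reach the circulation, dose after dose, to sustain a response. Each dose is 20 µg, or roughly 0.8 mg/kg, which would certainly make a mouse ill if injected. However, lipopolysaccharide forms large aggregates that cross mucosa poorly, even allowing for some leakiness when it is inflamed. Much of the dose is cleared with mucus and swallowed, joining a far larger amount already made by gut bacteria. Some may reach the lower airways, but systemic exposure should still be a small fraction of that from injection. Absorbed material is rapidly cleared by the liver, doses are two or three days apart, and repeated exposure blunts the systemic cytokine response. Brief spillover is plausible, but nine weeks of body-wide inflammation is unlikely.

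An inflamed nose can itself influence the gut through stress hormones, immune and neural signals, or impaired smell and altered feeding. Sex hormones modify several of these responses, which could explain the larger change in males, although this experiment does not identify the route. With five mice per group, the sex difference should be judged by a sex-by-treatment interaction, and the doubling describes the share of Bacteroidaceae in the community, which can also rise when other families decline.

The first reading therefore holds. Chronic rhinitis is the most reasonable explanation for the altered caecal community, with males apparently responding more strongly.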